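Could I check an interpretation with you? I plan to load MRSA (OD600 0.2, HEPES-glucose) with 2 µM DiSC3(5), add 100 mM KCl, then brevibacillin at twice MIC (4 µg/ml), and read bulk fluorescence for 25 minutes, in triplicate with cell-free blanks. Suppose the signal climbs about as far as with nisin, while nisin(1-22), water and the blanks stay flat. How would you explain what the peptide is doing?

DiSC3(5) accumulates and self-quenches in polarized cells, so a rise means the membrane potential has fallen and released it. Flat blanks exclude a direct peptide effect on the dye, and nisin(1-22), which binds lipid II without forming pores, shows that such binding alone need not give a signal. Could the cells simply be bursting? That would release dye too, but thick-walled staphylococci in buffer are unlikely to lyse wholesale within 25 minutes at twice MIC, and lysis that fast would most likely follow membrane damage anyway. I would conclude that brevibacillin permeabilizes the cytoplasmic membrane to ions and depolarizes it, about as far as nisin does in this assay.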